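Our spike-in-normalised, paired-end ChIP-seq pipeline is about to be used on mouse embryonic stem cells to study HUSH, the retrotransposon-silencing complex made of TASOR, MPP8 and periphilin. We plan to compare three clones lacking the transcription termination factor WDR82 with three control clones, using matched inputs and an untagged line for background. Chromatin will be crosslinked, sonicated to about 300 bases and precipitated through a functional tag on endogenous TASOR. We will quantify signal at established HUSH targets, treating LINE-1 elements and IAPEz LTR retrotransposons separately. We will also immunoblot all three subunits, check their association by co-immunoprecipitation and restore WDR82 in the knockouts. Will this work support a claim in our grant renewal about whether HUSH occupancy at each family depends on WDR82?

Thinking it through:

A claim about HUSH rests on how faithfully the precipitated subunit represents the complex. MPP8 and periphilin also partner with TASOR2 in the related HUSH2 complex, so either would give a mixed signal, whereas TASOR is the scaffold that distinguishes HUSH itself. Some TASOR could sit on chromatin without its partners, but that pool would have to be large to conceal a substantial loss. Your immunoblots and co-immunoprecipitation would reveal major changes in abundance or assembly, making this an unlikely source of error.

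Next, losing WDR82 causes transcriptional readthrough and could change accessibility, and with it the nonspecific recovery of repeats. Thousands of copies can add a little background up to a sizeable signal. However, they contribute to the inputs and untagged sample as well, so enrichment is judged against the same copy number. Matched inputs track changes in chromatin recovery, while the spike-in preserves a global fall in binding that ordinary depth normalisation could hide.

Read assignment is also imperfect, since 300-base fragments often cannot distinguish young copies of a repeat. That would matter for a claim about individual insertions. LINE-1 and IAPEz are unrelated in sequence, however, so ambiguous reads fall within a family and hardly ever between the two. Analysing them separately also prevents a strong response in one from masking a different response in the other.

Finally, stem cell clones drift, and a knockout can carry unrelated changes. Three clones per genotype expose that variation, and reversal on restoring WDR82 would tie the difference to the gene. The effect could still run through altered transcription, but that remains dependence on WDR82, and you are not proposing to claim direct recruitment.

I am fairly confident that this work will support the claim in your renewal, so proceed as designed. The change in TASOR enrichment and its confidence interval across clones will show, for each family, whether and how strongly HUSH occupancy depends on WDR82.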